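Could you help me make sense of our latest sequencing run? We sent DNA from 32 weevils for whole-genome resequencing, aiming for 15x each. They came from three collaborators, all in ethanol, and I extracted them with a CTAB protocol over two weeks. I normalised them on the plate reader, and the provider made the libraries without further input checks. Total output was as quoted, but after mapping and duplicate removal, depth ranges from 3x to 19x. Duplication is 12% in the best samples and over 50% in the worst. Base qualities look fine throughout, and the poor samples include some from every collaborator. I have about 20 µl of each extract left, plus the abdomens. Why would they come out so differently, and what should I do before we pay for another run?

Most likely the libraries received very different amounts of usable DNA. Absorbance readings on CTAB extracts also count RNA and contaminants, so some samples probably had far less DNA than you thought. Low input leaves few unique molecules to amplify, giving high duplication despite good base qualities. Fragmented DNA or inhibitor carryover comes next, especially if the failures share an extraction day. Uneven pooling or microbial DNA could also reduce depth, but would explain the duplication less well.

I'd work through it in this order:

1. Compare raw reads, mapping rate, insert size and duplication per sample, noting extraction date. Few reads with low duplication means underpooling, while poor mapping suggests contamination or divergence from the reference. Ask the provider for library yields, PCR cycles and optical duplicate rates.
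2. Measure 1 to 2 µl of every extract with a Qubit dsDNA assay. This is the quickest test, and if the lowest concentrations match the highest duplication, you have your answer. It is worth doing even if your plate assay was fluorescent.
3. Run the best and worst few on a TapeStation or gel, and check purity. Degraded samples need less fragmentation during library preparation. A 260/230 below about 1.8 calls for a bead cleanup, although that ratio is unreliable in dilute extracts.
4. Make new libraries for the highly duplicated samples, ideally from at least 100 ng with minimal PCR. For scarcer DNA, request a low-input kit. Top up existing libraries only where duplication is low, since the others will mostly return more duplicates.
5. Where too little remains, extract the abdomen, removing the gut if possible. Crush it, digest overnight with proteinase K, treat with RNase A and purify on a column or beads, eluting in 30 to 50 µl.

Have the provider check inputs and run a shallow pilot before committing. Your existing reads still count towards 15x, so mark duplicates per library and merge them.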